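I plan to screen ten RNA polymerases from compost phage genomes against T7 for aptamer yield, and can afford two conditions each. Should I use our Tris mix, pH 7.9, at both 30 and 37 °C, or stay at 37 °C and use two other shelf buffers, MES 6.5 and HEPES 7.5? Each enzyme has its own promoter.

Your first option holds a mixed collection at one pH chosen for the reference. Whatever stays fixed in a comparison can hide a candidate that needs something else. In medaka eggs, for instance, constructs that look equal after cytoplasmic injection give very different protein yields after yolk injection. Your Tris mix could likewise make an excellent enzyme look ordinary at both temperatures.

Take the second option. Some genome-mined polymerases peak tightly near pH 6.5, where they give two to six times their T7-buffer output, and even 7.0 misses much of that. Nobody knows yet what fraction do. Use 40 mM buffer, check pH in the complete mix at 37 °C, and dilute into a common neutral dye buffer before reading. Rank on each enzyme's higher signal.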